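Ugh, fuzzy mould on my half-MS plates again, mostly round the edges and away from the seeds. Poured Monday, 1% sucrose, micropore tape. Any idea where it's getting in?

Mould at the edges, away from the seeds, usually means airborne spores getting in at the rim, helped by condensation. Your seed sterilisation is probably fine.

Pour at about 50°C, dry the plates for 30 minutes in the hood with lids ajar, and remake any with agar splashed on the rim. Use a fresh roll of micropore, kept bagged, and wipe down the racks and shelf. Drop the sucrose if your experiment allows.

To find the source, incubate a few unsown plates for a week: some wrapped in Parafilm straight after pouring, some micropore-taped beside your seedlings. Mould in both points to pouring or the hood, while mould only with micropore points to the tape or chamber. Bin the furry ones unopened, or you'll seed the next batch.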